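A hasty reader, seeing a sugar chain survive a galactose-removing enzyme, concludes that it has no terminal galactose. Zebrafish egg chains, however, can end in two linked galactoses, which the bovine testis enzyme leaves intact. Conventional control chains are cut normally and give no warning.

An ecologist can err similarly by treating every sequence missing from a contaminant list as native to a rock sample. Such lists chiefly describe bacteria, so stray methane-producing archaea go unflagged. Although one tool is chemical and the other a catalogue, each covers only part of the category it is trusted to find.

**Worked case**

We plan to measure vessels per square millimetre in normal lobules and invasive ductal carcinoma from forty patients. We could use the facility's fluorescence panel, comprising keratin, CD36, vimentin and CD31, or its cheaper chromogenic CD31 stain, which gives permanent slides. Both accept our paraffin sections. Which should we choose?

The cheaper option defines a varied population by one property. Members without that property vanish, and a comparison is distorted whenever they cluster on one side. Here CD31 stands where the enzyme and list stood, and normal capillaries are the uncovered class. If it missed two-thirds of them and no tumor vessels, equal densities would appear as a threefold increase in cancer.

Choose the panel. Most capillaries in normal lobules can stain for CD36 but not detectably for CD31, whereas carcinoma vessels are predominantly CD31-positive and CD36-negative. Published experience is mixed, so establish the pattern locally, verifying CD36-only structures by red cells, laminin and continuity with recognised vessels. Outline lobular and tumor stroma separately, remove adipocytes by morphology, and merge CD36-positive pericytes with their vessel. Add the CD36-only, CD31-only and double-positive profiles, divide by area, and report each class's share beside the total.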